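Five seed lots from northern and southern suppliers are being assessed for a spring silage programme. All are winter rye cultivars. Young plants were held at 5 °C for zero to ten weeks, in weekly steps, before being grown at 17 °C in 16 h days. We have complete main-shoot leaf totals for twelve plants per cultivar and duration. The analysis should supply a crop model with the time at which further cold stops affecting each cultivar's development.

Most analysts would begin by plotting final leaf number against chilling time and finding where it flattens, and we will do exactly that. The approach fails when flowering responds to cold but leaf number does not follow, as often happens in timothy. Although destined for silage, these plants are winter rye, and in winter cereals the decline in leaf number tracks vernalization.

For each cultivar, we will fit N = P + b × max(0, S − t). Here N is final leaf number, t is weeks of cold, P is the plateau, b is the reduction in leaves per week and S is the saturation time. We will inspect residuals to check that a straight decline is adequate, and use a curved decline if needed.

Confidence intervals will come from resampling plants within each treatment. If a cultivar shows no plateau, its saturation time will be reported as unresolved within the tested range. Otherwise, S will go into the crop model, accompanied by its interval, the chilling temperature and the photoperiod.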